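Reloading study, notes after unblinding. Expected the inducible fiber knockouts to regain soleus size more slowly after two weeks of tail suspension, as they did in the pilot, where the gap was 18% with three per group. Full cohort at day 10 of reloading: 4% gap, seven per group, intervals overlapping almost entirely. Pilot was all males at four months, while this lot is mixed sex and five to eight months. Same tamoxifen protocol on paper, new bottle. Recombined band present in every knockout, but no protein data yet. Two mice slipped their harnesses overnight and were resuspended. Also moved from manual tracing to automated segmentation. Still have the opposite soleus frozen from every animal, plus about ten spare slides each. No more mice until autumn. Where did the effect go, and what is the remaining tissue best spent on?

Most likely my pilot overestimated the effect, as three per group easily can. Mixed sex and age may also hide a modest gap, so I'll check whether the interval on the difference excludes 18%. Incomplete knockout and segmentation bias come next.

The frozen soleus is best spent on a western for the target in every animal, since a recombined band doesn't show how much protein went. I'll halve each while frozen and bank the rest. Substantial residual protein would mean validating the new tamoxifen before autumn.

Without using slides, I can run the pilot images through the software, hand trace a blinded subset of new ones, and refit with sex and age, with and without the harness escapees.

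Two or three slides each go to laminin and fiber typing. If nothing turns up, I'll report no clear effect.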